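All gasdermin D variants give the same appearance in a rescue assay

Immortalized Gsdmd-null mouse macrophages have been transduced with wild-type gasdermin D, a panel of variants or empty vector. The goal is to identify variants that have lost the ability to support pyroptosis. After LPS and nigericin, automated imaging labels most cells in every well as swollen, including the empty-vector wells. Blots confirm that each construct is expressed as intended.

Suspect the stimulus first. Nigericin can swell macrophages lacking functional gasdermin D even as their apoptotic caspases fire, probably by disturbing ion and water balance. Inactive variants then pass for active ones.

To correct this, replace nigericin with 5 mM ATP. Supply a caspase-3/7 probe and 0.1 µg/mL propidium iodide two hours beforehand, collect a baseline, and image every few minutes from the moment of addition. Do not sort variants by probe positivity, which also accompanies pyroptosis. Measure each cell's delay from probe onset to propidium iodide entry, using the wild-type rescue to define simultaneous.

An inactive variant should resemble empty vector, with shrinkage, fragmentation and a distinct delay, even if the cells eventually leak. An active variant should give swelling with both signals together. Flag discordant cells as ambiguous. Discount reversible blebbing, and run ATP with an NLRP3 inhibitor to identify unrelated shape changes.

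This remedy rests on limited evidence from primary macrophages, and outcomes differ between labs. Before rescreening, check which trigger separates your empty-vector and wild-type controls.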